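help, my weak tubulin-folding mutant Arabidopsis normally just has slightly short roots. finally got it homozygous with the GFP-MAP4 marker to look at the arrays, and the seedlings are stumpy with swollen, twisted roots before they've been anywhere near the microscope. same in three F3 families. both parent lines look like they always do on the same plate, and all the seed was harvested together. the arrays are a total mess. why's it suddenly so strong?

Most likely the marker is enhancing your mutation. GFP-MAP4 binds, stabilises and bundles microtubules, and can cause twisting by itself when strongly expressed. A wild type may tolerate that, while a mutant short of properly folded tubulin can't. Three families agreeing, with normal parents on the same plate, fits that well, so these arrays probably don't represent your mutant alone.

The quickest check is to sow seed from a plant homozygous for the mutation but still segregating the marker, or go back to the F2 and genotype. If the marker is responsible, nonfluorescent mutants will have the usual mild roots, and severity will probably track with brightness. If stumpy seedlings turn up without the transgene, suspect a modifier from the marker line's background, especially if the accessions differ, and backcross to your mutant's accession.

For live imaging, I'd cross in a gentler marker, such as a modestly expressed fluorescent TUB6. Tagged tubulins can also burden a folding mutant, so start two or three lines and keep one whose roots match the unmarked mutant in length and twisting. Plants with just one copy of GFP-MAP4 could be a stopgap if they pass the same test.

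Meanwhile, whole-mount anti-tubulin immunostaining of unmarked mutant and wild-type roots will show you the real arrays without waiting for crosses.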